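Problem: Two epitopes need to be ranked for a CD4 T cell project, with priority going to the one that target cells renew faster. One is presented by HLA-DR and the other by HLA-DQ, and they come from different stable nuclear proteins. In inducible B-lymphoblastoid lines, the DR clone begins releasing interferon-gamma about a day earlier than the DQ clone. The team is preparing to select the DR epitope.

Likely cause: Ranking by onset after induction is the usual approach, but onset includes the time each protein needs to accumulate. That can add days, so the earlier epitope may not be renewed faster.

Remedy: Measure recovery in lines that already present steadily. Although class II is thought to withstand brief acid washes, longer cold exposure can erase its recognition.

1. Wash in PBS, then hold cells for 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1.
2. Neutralise with excess medium, wash repeatedly and reculture beside unstripped cells.
3. Sample immediately, through the first day and for several more days. Fix each sample (1% paraformaldehyde, then 0.2 M glycine, 10 minutes each) and wash.
4. Assay below saturation, subtract antigen-negative background, and divide stripped by unstripped responses.
5. Rank the epitopes by time to half recovery.

Verification: Few epitopes have been validated, particularly on DQ. For each, require near-zero starting recognition, viable cells and a response to added peptide. Adjust the exposure if recognition persists.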